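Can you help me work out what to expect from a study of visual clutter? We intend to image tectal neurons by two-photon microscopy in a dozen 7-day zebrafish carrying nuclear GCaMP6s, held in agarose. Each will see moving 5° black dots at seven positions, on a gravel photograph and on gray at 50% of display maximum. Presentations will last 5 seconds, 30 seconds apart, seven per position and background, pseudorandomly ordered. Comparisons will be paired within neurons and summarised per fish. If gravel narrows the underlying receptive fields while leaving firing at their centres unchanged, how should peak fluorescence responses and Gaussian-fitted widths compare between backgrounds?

Receptive-field mapping grew up on spike recordings, where the signal is fast and counts add linearly. We are substituting a slow, nonlinear nuclear indicator, so let's see which of those properties we need. Nuclear GCaMP6s decays over several seconds, which means our peak reflects firing accumulated over much of the presentation. Thirty seconds allows nearly complete recovery, and the shuffled order spreads any remainder across conditions.

Could the dots saturate the response? Strong compression would flatten the tuning curves, inflate their widths and hide amplitude differences. But we are supposing equal firing at the centre, and equal firing gives equal fluorescence in the same neuron, saturated or not. Lower firing on the flanks still gives lower fluorescence. To erase the narrowing, responses would have to jump from nearly nothing to the ceiling between adjacent positions on both backgrounds. That is unlikely across a population responding to small dots, although a few vigorous cells may have flat tops.

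We also rely on a dot sampling the centre. I take each dot to move locally around its assigned position. A long sweep would spend less time inside a narrower field and so give a smaller calcium peak, but a few degrees of movement within a field tens of degrees across matters little. As a rough example, if the Gaussian sigma falls from 15° to 10° and the nearest dot sits 5° off centre, its response drops from 95% to 88% of maximum. That is a 7% loss beside a one-third narrowing, and the fitted amplitude recovers most of it.

We should therefore expect smaller Gaussian-fitted widths on gravel, with peak fluorescence about the same on both backgrounds, for neurons whose fields lie within the sampled range. The percentage narrowing describes the fluorescence tuning and need not exactly equal that in spikes.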